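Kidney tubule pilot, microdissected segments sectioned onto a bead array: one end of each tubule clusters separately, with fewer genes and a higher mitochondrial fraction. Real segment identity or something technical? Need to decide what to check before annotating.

Most likely technical. Fewer genes with more mitochondrial reads suggests damage where the tubule was gripped or cut. Next likeliest is the tubule leaving the section plane, giving partly covered beads.

Overlay the cluster on any dissection or adjacent section images. Damage follows the handled end, whereas grazing follows a tapering profile. Then downsample to equal UMIs, drop mitochondrial genes and recluster.

Thick ascending limb and distal convoluted tubule really are rich in mitochondria, so require positive markers, such as Slc12a1 or Slc12a3, at the same anatomical end across tubules. If you see only marker loss or stress genes (Fos, Jun), flag those beads as low quality and exclude them from annotation.

If it stays ambiguous, alternate and record which end you hold next time, and trim it off before embedding. If you find grazing, freeze the next tubules on OCT already cut flat on the chuck, keeping the head angle and chuck rotation unchanged, so they lie in the cutting plane. Check RNA quality on spares first, especially if unfixed.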